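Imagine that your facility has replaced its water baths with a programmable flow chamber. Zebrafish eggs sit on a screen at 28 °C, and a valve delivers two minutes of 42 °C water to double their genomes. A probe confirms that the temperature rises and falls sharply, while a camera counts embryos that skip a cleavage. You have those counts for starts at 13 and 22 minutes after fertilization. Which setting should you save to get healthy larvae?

Your camera cannot tell you. Neither the number of stalls nor which cleavage stalls establishes health, because damage depends on the stage you heat, whatever delivers the water. Embryos cope best during about two minutes between pronuclear fusion and first prophase, and your settings straddle that gap. So program 18 minutes. Stain unheated embryos to check when fusion ends in your chamber, then test starts two minutes apart, alongside your old settings. Higher yield per egg remains unproven, so choose by counting normally developing animals out of all those treated.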